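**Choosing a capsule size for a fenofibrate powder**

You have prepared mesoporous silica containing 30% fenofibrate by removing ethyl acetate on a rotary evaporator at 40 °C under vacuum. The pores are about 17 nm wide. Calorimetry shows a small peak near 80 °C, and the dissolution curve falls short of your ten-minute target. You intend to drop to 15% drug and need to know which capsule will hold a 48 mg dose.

Remake the 30% powder with the solvent boiling at atmospheric pressure before choosing a capsule. Halving the loading would raise the fill from 160 mg to 320 mg, perhaps needlessly.

**Likely cause.** The peak suggests crystals outside the pores. A cool solution probably saturates before the silica has adsorbed the drug, whereas a hot one keeps it dissolved longer. Cool evaporation can cost around twenty percentage points of release, which can outweigh a change of solvent.

**Remedy.**

1. Dissolve 2.4 g of fenofibrate in 100 mL of ethyl acetate and add 5.6 g of silica.
2. Vent the evaporator, rotate at about 50 rpm, and boil at 77 °C until no liquid is visible. Allow up to about 30 minutes. Leaving the pump off is essential, because under vacuum the liquid boils cool even in a hot bath.
3. Now dry below 10 mbar for 30 minutes and check residual solvent. The best drying temperature is not established.
4. Examine the powder by calorimetry and X-ray diffraction, which can catch traces that calorimetry misses. Melting at 60–65 °C suggests crystals inside the pores.
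5. Follow dissolution of the old and new powders for two hours under non-sink conditions, watching for precipitation. Nearly amorphous powders can still release very differently.
6. Repeat the crystal checks after eight weeks in closed vials at 40 °C and 75% humidity.
7. Settle the loading last. With these pores, 20–30% is a reasonable range, while about 35% risks recrystallization in storage.

Divide the dose by the final drug fraction to get the powder mass, then use the measured density to select a shell, allowing for excipients. Support for this remedy is limited to fenofibrate on one silica at laboratory scale, so see your own curves before ordering capsules.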